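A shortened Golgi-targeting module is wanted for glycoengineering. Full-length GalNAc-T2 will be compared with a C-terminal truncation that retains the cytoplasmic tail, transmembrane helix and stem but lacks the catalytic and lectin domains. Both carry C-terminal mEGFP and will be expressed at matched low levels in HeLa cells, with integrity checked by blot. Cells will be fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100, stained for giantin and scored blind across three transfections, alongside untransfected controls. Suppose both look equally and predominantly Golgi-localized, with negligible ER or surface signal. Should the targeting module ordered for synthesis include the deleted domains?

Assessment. GalNAc-T2 is a type II membrane protein, and Golgi enzymes of this kind are generally positioned by their cytoplasmic tail, transmembrane helix and stem. The truncation preserves all three, with mEGFP on the lumenal side where the deleted domains used to be. It therefore already resembles the intended product, a targeting segment carrying a foreign folded protein.

One way the comparison could mislead is through endogenous GalNAc-T2 in HeLa cells, which might hold the truncation in place by associating with its stem. Even then, the interaction would be mediated by sequence the module retains. Nothing stated calls for a host lacking the native enzyme, and matched low expression makes it unlikely that overloading has obscured a difference between the constructs.

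Another possibility is that the truncation leaks from the Golgi and the escaped material goes unseen, through shedding or degradation. Fixed images cannot measure residence time, but the useful property here is where the protein sits at steady state. Comparable amounts of intact protein, equally concentrated in the Golgi, establish that. Selective loss during staining is also improbable, because paraformaldehyde crosslinks the protein before the mild Triton treatment, and mEGFP fluorescence does not depend on antibody access. Substantial ER or surface pools should remain visible.

Giantin staining at ordinary optical resolution does not establish that both constructs occupy identical cisternae, and cisternal position can influence glycan processing. However, the stated requirement is Golgi targeting, with no particular cisterna specified. Keeping the deleted domains against that uncertainty would also carry a real cost. They would add several hundred residues, along with an active transferase and a GalNAc-binding lectin that could alter the very glycosylation being engineered.

None of these considerations undermines the direct reading of a blinded result repeated across three transfections. With high confidence, the retained region is sufficient for Golgi localization under these conditions. The module should be ordered as the tail, transmembrane helix and stem exactly as tested, without the catalytic and lectin domains.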